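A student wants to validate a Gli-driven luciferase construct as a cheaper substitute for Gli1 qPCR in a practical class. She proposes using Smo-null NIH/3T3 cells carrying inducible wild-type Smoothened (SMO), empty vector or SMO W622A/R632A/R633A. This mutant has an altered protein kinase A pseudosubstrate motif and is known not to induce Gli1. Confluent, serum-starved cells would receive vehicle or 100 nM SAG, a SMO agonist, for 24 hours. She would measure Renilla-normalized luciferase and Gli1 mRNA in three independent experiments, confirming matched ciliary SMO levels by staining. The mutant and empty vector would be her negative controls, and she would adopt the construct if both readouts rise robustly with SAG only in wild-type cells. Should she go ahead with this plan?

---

The question is whether the construct reports the same SMO-dependent response as endogenous Gli1 under classroom conditions. The cells begin without SMO, receive one of the inducible versions, and become confluent and starved, which favours ciliation. SAG then binds SMO, active SMO restrains protein kinase A, and Gli proteins drive both Gli1 and the reporter.

One possible failure is that induced SMO signals strongly without agonist, leaving little room for a rise. The vehicle wells would reveal this, and the construct would fail her adoption rule, so it could not be accepted by mistake. The same holds if the reporter is lost during growth or sits mainly in poorly ciliated cells, since Gli1 would rise while luciferase stayed flat. High SAG concentrations can inhibit signalling, but 100 nM is a conventional activating dose.

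The mutant might be a misleading negative if it never reached the cilium, but the staining addresses that. It might also retain some other SMO activity that stimulates the artificial promoter without inducing Gli1. Such a result would be a real disagreement between the assays and a proper reason to reject the substitute. Its failure to induce Gli1 is already known, so nothing depends on establishing the mechanism, and the empty vector supplies an independent negative.

At lysis, luciferase reflects accumulated protein while qPCR reflects current RNA. Their fold changes need not match, but 24 hours allows both to rise, and the class needs only a clear response. A direct effect of SAG on either luciferase should appear in the negative lines too. A SMO-dependent fall in Renilla could inflate the ratio, but is unlikely to mimic robust induction, and the raw readings will already be in hand.

None of these possibilities exposes a gap that matters for the intended use. She should go ahead as proposed and adopt the construct if her criterion is met across the three experiments, which is very likely to give the class a sound substitute.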